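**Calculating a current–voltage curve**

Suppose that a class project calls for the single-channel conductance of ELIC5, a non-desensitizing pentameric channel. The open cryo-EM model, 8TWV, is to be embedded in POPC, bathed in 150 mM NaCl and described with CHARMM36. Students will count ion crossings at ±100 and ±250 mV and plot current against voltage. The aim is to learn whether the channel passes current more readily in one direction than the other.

Restraining ELIC5 to its cryo-EM coordinates creates false rectification: outward conductance is correct, while inward conductance is about fourfold low. The protein must therefore settle first. Release the backbone gradually, then run four replicates of roughly 1 µs without voltage or backbone restraints, keeping the agonist bound. Choose at least two still-open frames from the RMSD plateau. These recover inward conductance and more than halve the rectification ratio, though outward conductance becomes too high. Calculate the curve with each backbone restrained to its chosen frame at 5 kcal/mol/Å².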